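A hasty reader sees fluorescence jump as a mouse starts running and calls it neural activation. Through cleared skull, though, the jump can occur with a calcium-insensitive protein. Blood absorbs light, and constricting vessels possibly let more of it through.

The same reader calls a culture dormant when its optical density stays flat in coloured wood hydrolysate. But bacteria can bleach the medium, probably by breaking down its components, and so offset their own turbidity. Each reading mixes the target with a shifting contribution from its surroundings.

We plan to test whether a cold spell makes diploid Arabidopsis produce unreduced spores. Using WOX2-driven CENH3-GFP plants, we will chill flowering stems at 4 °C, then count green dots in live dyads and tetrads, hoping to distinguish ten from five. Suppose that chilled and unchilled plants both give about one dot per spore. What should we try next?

Again, one channel may contain two sources.

- The wanted signal, calcium or turbidity, is here centromeric GFP.
- Blood or medium colour corresponds to a green autofluorescent dot, which meiocytes, tetrads and young microspores can carry without a transgene.
- The calcium-insensitive mouse or cell-free culture supernatant corresponds to a nontransgenic plant.

WOX2 labelling has not started in these cells, so the native dot could be all that we count, and a real cold effect would be missed. Subtraction, which serves for the culture, cannot recover an absent label.

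Let the chilled cells develop instead. The dot disappears at the mid-uninucleate stage, though labs' results vary, so verify this in chilled and unchilled nontransgenic buds at identical settings. Count late uninucleate spores, with one labelled, decondensed nucleus, in three replicates of at least 100. Those with ten dots, or just under, are probably unreduced.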